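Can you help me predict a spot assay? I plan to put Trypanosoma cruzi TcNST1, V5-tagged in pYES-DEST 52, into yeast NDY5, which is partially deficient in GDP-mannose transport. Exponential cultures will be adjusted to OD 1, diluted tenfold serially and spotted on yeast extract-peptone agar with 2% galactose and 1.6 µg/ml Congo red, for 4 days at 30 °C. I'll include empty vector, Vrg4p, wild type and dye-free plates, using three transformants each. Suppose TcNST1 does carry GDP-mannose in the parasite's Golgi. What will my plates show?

I start with why NDY5 should dislike Congo red. Too little GDP-mannose reaches its Golgi, so its wall proteins are poorly mannosylated and the wall tolerates the dye badly. Another transporter supplying that substrate should relieve the defect, and galactose will induce the vector's GAL1 promoter.

My main question is whether a trypanosome protein will reach the yeast Golgi in working form. It could be misfolded or retained in the endoplasmic reticulum. However, nucleotide sugar transporters often work across distant species, yeast supplies the GMP needed for exchange, and the mutant retains some activity. With strong expression, even a modest correctly targeted fraction should help, so I think incomplete rescue is more likely than none.

I also wonder about plasmid loss, since rich medium removes uracil selection. Starting from selective cultures, though, most cells will carry it, and loss of roughly a few percent per generation will not erase a difference read across tenfold dilutions.

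So I expect TcNST1 to rescue growth on Congo red. Wild type and the Vrg4p transformants should grow well down the series, empty-vector NDY5 should grow poorly or only in the densest spots, and TcNST1 transformants should grow at higher dilutions than empty vector, approaching or somewhat trailing Vrg4p. All should grow on dye-free plates. The gap between empty vector and Vrg4p will confirm that this low dye dose discriminates. If that gap appeared without TcNST1 rescue, I would check V5 expression and localization before ruling out transport.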